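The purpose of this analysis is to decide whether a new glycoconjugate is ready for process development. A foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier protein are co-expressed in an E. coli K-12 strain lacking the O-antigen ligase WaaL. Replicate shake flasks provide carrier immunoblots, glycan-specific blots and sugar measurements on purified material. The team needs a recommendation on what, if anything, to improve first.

The first endpoint will be G/(G+U), where G and U are the background-corrected ladder and unmodified carrier signals on unsaturated blots. If it is high, the host stays. If it is low, we will test a wbbH-wbbL deletion before adjusting induction, preserving wecA and other genes the pathway requires. Although this host makes no O-antigen, its leftover cluster can suppress glycosylation, costing around nine tenths of attainable yield for PglL with Klebsiella O2 glycan. Benefit elsewhere is uncertain, so adoption will require better conversion and more conjugate sugar per litre with identical plasmids and induction.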